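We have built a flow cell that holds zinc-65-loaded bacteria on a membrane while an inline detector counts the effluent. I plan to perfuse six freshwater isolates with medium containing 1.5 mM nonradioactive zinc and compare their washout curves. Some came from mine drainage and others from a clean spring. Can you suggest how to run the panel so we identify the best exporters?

Set the perfusate separately against each isolate's tolerance. Flow removes released label but continually delivers zinc, which can swamp sensitive cells, inhibiting them and diluting their tracer. Strong perfusate could therefore exaggerate their weakness. Measure each growth IC50, the concentration halving growth, and try several doses starting near a tenth of it. Analyze matched membranes by ICP-MS before and after perfusion. Reject doses where washout slows as cellular zinc climbs sharply, and compare isolates at one that all tolerate. That starting fraction is only a rough guide, particularly under flow.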